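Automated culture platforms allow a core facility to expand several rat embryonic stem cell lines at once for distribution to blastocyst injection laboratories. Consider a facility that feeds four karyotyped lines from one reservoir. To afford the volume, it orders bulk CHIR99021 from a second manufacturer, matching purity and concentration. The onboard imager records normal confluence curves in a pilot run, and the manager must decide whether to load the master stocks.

The master stocks should stay frozen until the bulk inhibitor has passed a chromosome check. A change of CHIR99021 source can roughly double the aneuploid fraction, or worse, within three passages. Growth and death may appear unchanged, so the imager offers no assurance, and a shared reservoir would expose every line together.

1. Divide one karyotyped vial between two separately fed plates, varying only the inhibitor source. Repeat with another line if possible.
2. Run both on the platform for at least three passages, about two days each.
3. Score about 55 G-banded metaphases per plate blind, noting which chromosomes change.
4. From euploid fractions p and metaphase counts n, calculate p_old − p_new and its 95% margin, 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].
5. Accept the product only if euploidy meets the injection standard and the difference plus its margin is below the largest tolerable loss. Score more cells if the result is inconclusive, and retain the original source if it fails.

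The evidence for this hazard is narrow, and impurities are only a suspected cause. The paired plates show whether it applies to the product in hand.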